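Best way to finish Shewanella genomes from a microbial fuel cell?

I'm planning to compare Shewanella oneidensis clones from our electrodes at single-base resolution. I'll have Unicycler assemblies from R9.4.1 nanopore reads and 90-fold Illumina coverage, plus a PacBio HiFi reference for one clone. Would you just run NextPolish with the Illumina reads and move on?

Try the nanopore polisher medaka too. In Salmonella Newport Unicycler assemblies from those read types, medaka alone adds errors, but medaka then NextPolish leaves several times fewer than NextPolish alone. Shewanella might differ, but if it doesn't, skipping medaka leaves extra false variants.

Finish your HiFi-referenced clone with four NextPolish rounds, with and without one preceding round of basecaller-matched medaka. Align the final versions with MUMmer and judge disagreements against well-supported HiFi sequence. Skip medaka if it ties or loses, and adopt it if it wins most sites.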